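How much of something is present depends on everything that delivers or removes it. The histone H3.3, for instance, usually marks rapidly replaced chromatin. At certain domain boundaries in fly cells, however, it peaks where replacement is slower, possibly because long-lived nucleosomes there favour it.

Likewise, a metabolite that carries a drug's effect can become scarcer inside treated cells, perhaps because they export it. A search confined to cellular increases discards it. In neither case does abundance reveal the underlying rate.

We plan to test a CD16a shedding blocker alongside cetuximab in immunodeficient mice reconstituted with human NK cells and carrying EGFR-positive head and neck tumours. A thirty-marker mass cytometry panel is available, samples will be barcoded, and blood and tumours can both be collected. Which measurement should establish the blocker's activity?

This job also asks abundance to stand for a rate, and competing flows can reverse the answer. CD16a may follow cleavage in one tissue but not another, much as H3.3 follows replacement only at some sites. Like the metabolite, it could fall for an uncounted reason, making an active blocker look useless.

In Fcγ receptor-humanised mice with lung carcinomas, the effective combination can lower tumour NK and macrophage CD16a, probably through controls other than shedding. Blood NK cells show the protection. Expect this only provisionally in reconstituted mice.

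1. Make blood NK cells the primary readout, gating human CD45⁺CD3⁻CD56⁺ cells without CD16.
2. Confirm that the detection clone and blocker do not compete.
3. Pilot isotype, cetuximab and combination groups. Cetuximab should lower CD16a, and the blocker should prevent this.
4. If unclear, stimulate NK cells with PMA and check that the blocker preserves surface CD16a while reducing soluble CD16a.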